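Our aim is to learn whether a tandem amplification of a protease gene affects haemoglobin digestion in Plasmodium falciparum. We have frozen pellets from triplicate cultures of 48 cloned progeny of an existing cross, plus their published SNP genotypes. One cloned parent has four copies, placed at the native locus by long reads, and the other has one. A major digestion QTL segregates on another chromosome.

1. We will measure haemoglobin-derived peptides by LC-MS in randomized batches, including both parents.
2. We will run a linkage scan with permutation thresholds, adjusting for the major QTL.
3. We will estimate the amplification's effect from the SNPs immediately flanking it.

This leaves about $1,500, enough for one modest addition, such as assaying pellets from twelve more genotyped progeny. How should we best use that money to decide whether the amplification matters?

Twelve more progeny would take the panel from 48 to 60 and shrink the standard error by only about a tenth. That is a small gain, so I want to see whether anything in the outline could mislead us more than sampling noise does.

Randomized batches should keep instrument drift from tracking genotype, and triplicate cultures limit culture noise. The major QTL lies on another chromosome and is included in the model, so it is unlikely to impersonate the amplification. The long reads place the extra copies at the native locus, which rules out our following markers in the wrong part of the genome.

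The third step is where I hesitate. Flanking SNPs tell me which parent supplied the region, but they do not count the copies it now contains. Tandem arrays can contract or expand through unequal recombination, in meiosis or during later culture, while the neighbouring SNPs stay unchanged. Cloning and sequencing the parent establishes its state, but cannot guarantee that of its descendants. Some progeny scored as having four copies might have had two or one when they were harvested. That would dilute a real effect and could lead us to dismiss the gene, and extra progeny scored in the same way would share the problem.

I cannot tell how often this has happened, but either finding would help. If copy number follows the flanking markers, the planned estimate stands on firmer ground. If it does not, clones sharing a haplotype but differing in copy number offer some leverage for separating dosage from linked variants.

I would spend the money measuring copy number by qPCR in all 48 progeny, against a single-copy reference gene and with both parents as calibrators. The DNA should come from portions of the same pellets used for LC-MS, since another passage could differ. I would then estimate the effect from measured copy number, still adjusting for the major QTL. I am fairly confident that this fits the budget and will settle more than twelve additional clones would.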